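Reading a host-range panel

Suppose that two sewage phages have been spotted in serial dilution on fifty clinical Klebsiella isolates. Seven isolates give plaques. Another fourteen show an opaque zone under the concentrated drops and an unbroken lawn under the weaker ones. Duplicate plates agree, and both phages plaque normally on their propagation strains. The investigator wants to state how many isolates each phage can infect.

The fourteen isolates are unresolved, and calling them non-hosts may understate the range. Plaques appear only if infection spreads before the lawn matures, which a replicating phage can fail to achieve on every replicate plate. Yet depolymerases, bacteriocins and non-productive infection also make zones. Expect a minority to be hosts, perhaps a fifth, although the evidence for that figure is narrow and each pair needs its own test.

Infect an exponential-phase broth culture at about 0.1 phage per cell and take a starting titre. Shake for 24 hours at 37 °C, remove the cells, and titrate on the propagation strain. In parallel, run phage without cells, phage with its propagation strain, and the isolate alone.

Calculate log10(final titre / starting titre) from duplicates in at least two independent experiments, repeating borderline cases. A reproducible rise exceeding titration error and any cell-free change adds the isolate to the host range as "amplified in broth without forming plaques". Otherwise, report no amplification detected under these conditions. Without broth data, report host status as undetermined.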